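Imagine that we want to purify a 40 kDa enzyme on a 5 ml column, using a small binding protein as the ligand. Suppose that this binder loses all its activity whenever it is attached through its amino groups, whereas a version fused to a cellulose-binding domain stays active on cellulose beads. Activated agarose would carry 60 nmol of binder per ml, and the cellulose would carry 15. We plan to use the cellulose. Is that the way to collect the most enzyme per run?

Yes, it is. You may hesitate, because there are times when an oriented resin loses on sheer numbers. Streptavidin M18 amine-coupled to Affi-Gel 15 binds about twice as much heavily biotinylated albumin per millilitre as Sephadex G-100 saturated with its oriented fusion. The fusion resin simply has too little ligand. But notice what makes that possible: M18 still works after coupling.

Our binder doesn't, and that decides the matter. Capacity in milligrams per millilitre is ligand density in nanomoles per millilitre, times targets bound per ligand, times target mass in kilodaltons, divided by a thousand. For the agarose, we have sixty times zero times forty. You could raise the density tenfold and still capture nothing. Perhaps the reaction alters an essential lysine, or perhaps it turns the binding face towards the bead. We needn't know which in order to choose.

Now take the cellulose. If each binder catches one enzyme, fifteen times one times forty, divided by a thousand, gives 0.6 milligrams per millilitre. That is a first estimate of 3 milligrams for our column.

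So we proceed in the ordinary way. We equilibrate the cellulose, apply the fusion until the beads take no more, and wash away the excess. Because this resin is new to us, we overload a small bed with enzyme, allowing the contact time we will really use, and do the same with bare cellulose. For each, we subtract the enzyme in the flow-through and washes from what we applied. The difference between the two beds is the specific binding, which we divide by bed volume. We also elute and measure what comes back, since recovered enzyme is what we are after.

Then we pack 5 millilitres of the oriented cellulose resin, just as we planned, and load it below the capacity we measured.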